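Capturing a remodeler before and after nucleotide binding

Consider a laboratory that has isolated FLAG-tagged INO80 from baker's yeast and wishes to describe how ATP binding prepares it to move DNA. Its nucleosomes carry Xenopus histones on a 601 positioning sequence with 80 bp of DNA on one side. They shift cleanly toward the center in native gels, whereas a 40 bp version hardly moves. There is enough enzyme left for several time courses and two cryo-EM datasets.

The most consequential choice is the species of the histones. Going straight to grids with the existing nucleosomes is likely to yield two similar maps, because Xenopus histones mask the nucleotide-dependent change in yeast INO80, probably by favoring a ground state. They also slow sliding by a factor of several tens. The 40 bp control gives no warning, as short flanks inhibit the enzyme on either kind of nucleosome.

1. **Build a matched substrate.** Combine yeast H2A, H2B and H3 with Xenopus H4. Yeast H4 is hard to obtain in bulk, and this replacement keeps INO80 rates within about twofold.

2. **Compare rates before imaging.** Assemble both octamers on identical DNA and use saturating, single-turnover reactions, for example 40 nM enzyme with 10 nM nucleosomes. Fit y = p + (y0 − p)exp(−kt), in which y is the fraction remodeled at time t, y0 its starting value, p its plateau and k the rate constant.

3. **Make the rise measurable.** At 30°C, the matched reaction may be over by the first sample. Work at 10°C, or reduce ATP from 1 mM to about 80 µM, treating all substrates alike.

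4. **Locate any difference.** Exchange H2A–H2B and H3 individually, and test whether the product of their fold effects equals the overall effect. Expect similar contributions, which is why both must be replaced.

5. **Image the matched complex with and without ADP/BeFx.** Merge the datasets for classification, then recover each particle's condition. Assess nucleotide occupancy, ATPase lobe closure, DNA unwrapping and Arp8 module density. Retain sound particles in which the module is invisible, since discarding them could remove the activated state.

Xenopus nucleosomes still serve for demonstrating flank dependence and the inhibited short-flank conformation. Module motion remains an inference from weak density and is only correlated with speed. Because this guidance rests on one enzyme and an artificial sequence, measure the effect afresh for other remodelers, and verify any substitute histone against a small, fully matched preparation.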